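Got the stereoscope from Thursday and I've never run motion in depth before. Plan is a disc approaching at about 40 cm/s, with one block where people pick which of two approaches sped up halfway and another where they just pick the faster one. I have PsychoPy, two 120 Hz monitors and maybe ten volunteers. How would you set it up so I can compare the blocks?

I'd make both blocks two-interval forced choice, with one-second approaches from about 120 to 80 cm and screens at an optical distance of 100 cm.

- Calculate disparity and size each frame from simulated distance and eye separation, with a static surround to support fusion.
- Centre the speed step on 40 cm/s, and jitter starting distance and duration by 15% in both blocks to weaken distance and duration cues.
- Score both as (end speed − 40)/40 in world speeds, since people can simply compare end speeds. Report the full step separately, as it makes equal sensitivity look 1.4 to 2 times worse.
- Run 120 QUEST trials per task, counterbalance order, and compare log Weber fractions within people.
- Screen stereo vision, and check mirror reversal and monitor synchrony.

Constant approach speed accelerates on the retina, so give practice with feedback. If fusion breaks, shorten the path. To isolate binocular cues, hold angular size fixed, but expect weaker apparent motion.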